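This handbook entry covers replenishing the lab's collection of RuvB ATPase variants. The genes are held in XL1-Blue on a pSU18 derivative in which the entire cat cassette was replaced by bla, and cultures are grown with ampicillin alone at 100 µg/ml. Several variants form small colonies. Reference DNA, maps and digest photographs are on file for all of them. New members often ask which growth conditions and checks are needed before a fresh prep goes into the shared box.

1. Read the marker on the map before choosing the medium. Burdensome inserts in ordinary pSU vectors need special care because chloramphenicol can select for host IS10 inserted upstream of cat, enlarging the backbone by 1.3 kb. Those plasmids are best started at about 10 µg/ml chloramphenicol. This collection has no cat gene and never meets that drug, so that selection cannot operate, even though XL1-Blue carries IS10. Follow the standard routine.

2. Streak the frozen stock on a fresh plate containing 100 µg/ml ampicillin. Do not reduce the dose for slow variants. Resistant cells destroy ampicillin, and weaker selection lets plasmid-free cells grow sooner.

3. Pick two or three well-isolated colonies of the size typical for that variant. Satellites usually lack the plasmid, while an unusually large colony may have inactivated the cloned gene.

4. Grow each for a single night in broth at the same concentration, and harvest promptly. Extra passages give any cell that has shed its burden more time to take over.

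5. Prepare the DNA, cut the insert away from the vector, and run the digest next to the reference. Compare every band with the map, as for any plasmid, because deletions and other rearrangements can occur under any marker. Reject preps with missing, shifted or additional bands once incomplete digestion has been excluded.

6. Sequence the whole insert of a prep that passes. The variants look identical on a gel, so only sequence will expose a swapped tube or a secondary mutation.

7. Label the accepted tube with the variant, host and date, and file the gel image. Keep the remaining reference DNA for the next comparison. If no colony passes, retransform from that reference, since further growth will not repair a damaged clone.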